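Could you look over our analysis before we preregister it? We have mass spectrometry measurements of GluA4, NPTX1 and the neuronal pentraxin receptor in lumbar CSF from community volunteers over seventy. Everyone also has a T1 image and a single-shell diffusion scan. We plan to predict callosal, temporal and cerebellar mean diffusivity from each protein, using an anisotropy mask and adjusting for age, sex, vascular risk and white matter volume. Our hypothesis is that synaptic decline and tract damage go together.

The most useful addition is a paired model that accounts for the ventricles. Their enlargement may lower CSF concentrations by dilution while inflating diffusivity through partial volume with fluid. This mimics your hypothesis, and it can get past both your mask and your covariates. I would register this plan.

First, obtain total ventricular and intracranial volumes from the T1 images. Regress ventricular on intracranial volume, and convert the residuals to z-scores, V. Describe how V relates to each protein and region.

Second, fit all nine planned models, then add V to each without changing the sample. Sensitivity may differ by protein and by tract.

Third, publish both protein coefficients with confidence intervals and the fraction lost, 1 − (adjusted / original). Repeat after excluding anyone cognitively impaired.

Finally, commit to the wording now. An essentially unchanged coefficient is "independent of ventricular size," whereas a substantially reduced one "cannot be separated from ventricular enlargement." Reduction does not settle the mechanism, because true atrophy also widens ventricles. With your single-shell data, eroding the masks is a practical way to probe contamination.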